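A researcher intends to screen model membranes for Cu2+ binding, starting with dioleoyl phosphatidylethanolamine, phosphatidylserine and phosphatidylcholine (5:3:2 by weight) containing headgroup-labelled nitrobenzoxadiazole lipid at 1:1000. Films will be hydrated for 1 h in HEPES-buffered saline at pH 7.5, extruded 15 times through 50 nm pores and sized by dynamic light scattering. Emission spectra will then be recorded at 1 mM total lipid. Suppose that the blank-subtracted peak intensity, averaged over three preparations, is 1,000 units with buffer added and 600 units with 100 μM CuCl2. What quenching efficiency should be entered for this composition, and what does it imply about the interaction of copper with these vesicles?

Quenching efficiency is the fraction of fluorescence lost relative to the buffer control, so E = 1 − F/F₀ = 1 − 600/1,000 = 0.40.

Free copper cannot account for this loss. With a dye lifetime of a few nanoseconds, even diffusion-limited collisions at 100 μM would quench roughly 1% or less, and copper absorbs negligibly at these wavelengths and this concentration. It must be concentrated close to the labelled headgroups. Phosphatidylserine offers negative charge and amine and carboxylate ligands, and phosphatidylethanolamine offers further amines.

Could copper instead be breaking up the vesicles and changing the dye's surroundings? That would require extensive restructuring, yet there is only one copper ion per ten lipids, and Cu2+ has no detergent action that would dissolve these bilayers. Divalent ions such as calcium generally need millimolar levels to fuse vesicles of this kind, and any copper-induced clustering would itself depend on headgroup binding while leaving the dye at a lipid-water interface. Disruption is therefore an unlikely source of a 40% loss, whereas short-range quenching by bound, paramagnetic Cu2+ readily explains it.

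The entry should be 40% quenching at 100 μM CuCl2 and 1 mM lipid, indicating that Cu2+ binds to the headgroup region of these vesicles.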